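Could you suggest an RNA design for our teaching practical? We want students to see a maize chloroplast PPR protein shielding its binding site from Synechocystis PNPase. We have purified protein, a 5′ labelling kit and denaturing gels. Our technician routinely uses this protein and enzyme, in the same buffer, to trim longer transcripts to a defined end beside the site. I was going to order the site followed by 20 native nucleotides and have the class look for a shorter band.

Order it as planned. A 3′ tail causes trouble when PNPase loads on it and degrades straight through the bound site, so an untested protein is best tried with 0–1 nt downstream and scored by full-length survival. Your technician's trimming, however, shows that this protein stalls this enzyme on tailed RNA.

Keep the 20-nt tail, bind the protein, digest, and look for the shorter band beside a lane with BSA replacing the protein. Stalling varies between proteins and labs, so run the new RNA once before the class does.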